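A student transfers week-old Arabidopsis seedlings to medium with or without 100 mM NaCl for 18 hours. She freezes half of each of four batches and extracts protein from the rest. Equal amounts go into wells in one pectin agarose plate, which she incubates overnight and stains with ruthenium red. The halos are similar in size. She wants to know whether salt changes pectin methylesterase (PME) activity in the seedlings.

**1. Why do the halos leave her question open?**

Salt appears to stimulate existing PME without raising its amount. Extraction replaces the ions around the enzyme, so both samples work under the same conditions on a shared plate. She has compared only extractable activity.

**2. How can she test for direct stimulation?**

She should put the salt in the gel. After extracting at least three batches with 500 mM KCl and no NaCl, she splits each extract between gels supplemented with water or 100 mM NaCl. Each well gets 5 µg protein in an equal buffer volume, and each gel gets a boiled control, since salt could alter staining. Larger halos from the same extract on salt gels indicate activation.

**3. What would connect this to the living plant?**

The walls should contain more de-esterified pectin. She can boil alcohol-insoluble residue from both groups in water, spot 5 µg of the released sugar on nitrocellulose, and probe with 2F4, backed by LM18. Stronger signals after salt would support activation in the plant, without proving it or identifying an isoform.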